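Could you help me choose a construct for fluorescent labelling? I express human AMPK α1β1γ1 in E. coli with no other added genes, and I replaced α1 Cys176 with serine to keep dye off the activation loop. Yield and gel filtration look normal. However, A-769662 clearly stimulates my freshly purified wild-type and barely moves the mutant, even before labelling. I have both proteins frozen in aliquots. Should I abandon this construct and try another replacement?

Wild-type AMPK leaves E. coli with roughly 60% of its β1-Ser108 already autophosphorylated, whereas C176S has no detectable phosphate there. That phosphate stabilises the A-769662 pocket between the kinase domain and the β subunit. A healthy mutant should therefore respond weakly, and your assay cannot yet justify discarding it.

1. Confirm that you changed the cysteine two residues after the threonine conventionally called Thr172.
2. Blot equal amounts of the untreated proteins together, with CaMKK2-treated wild-type as a positive control. Total α1 and total β1 should match. Expect pThr172 in neither untreated sample, and pSer108 in wild-type but not the mutant.
3. Give the mutant A-769662 and AMP together. They should activate it synergistically even without phosphorylation. After CaMKK2 treatment, each should work alone. If so, keep the construct.
4. Before any further comparison, put both proteins in the same phosphorylation state. This step matters most. Either dephosphorylate both, or incubate both with CaMKK2 and MgATP, which phosphorylates Thr172 and lets AMPK phosphorylate Ser108 itself. Take samples until both sites plateau. Confirm occupancy by mass spectrometry if you can, because the nearby substitution might alter pThr172 antibody binding.
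5. If your fluorescence work needs pSer108 without pThr172, treat C176S with ULK1 and MgATP, trying 30 minutes first. Check both sites, then look for stronger activation by 20 μM A-769662 than in a sample without ULK1. Include an S108A control, since ULK1 also modifies other AMPK sites.

The evidence for this behaviour is limited to bacterially expressed α1β1γ1, and your wild-type occupancy may differ with culture conditions, so measure it. Any other replacement at Cys176 would need its own checks.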